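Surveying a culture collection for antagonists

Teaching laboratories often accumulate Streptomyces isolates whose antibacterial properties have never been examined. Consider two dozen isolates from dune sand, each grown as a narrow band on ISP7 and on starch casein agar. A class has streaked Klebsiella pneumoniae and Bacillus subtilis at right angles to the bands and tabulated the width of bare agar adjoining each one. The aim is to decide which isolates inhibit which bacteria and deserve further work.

The adjoining gap is an adequate score when one clear zone begins at the producer and normal growth follows. Sometimes, however, an indicator grows beside the band and is inhibited farther away. With such a paradoxical zone, an active isolate can score 0 mm. The essential precautions are to inoculate evenly and to read the entire streak.

1. Bring each indicator to 0.5 McFarland and apply it with a swab. A small loop drawn outward loses cells along the way and can imitate a distant zone.
2. Use all the available length, space streaks about 2 cm apart, and mark where they begin and end.
3. Inoculate replicate plates lacking the producer in the same way, matching medium and age. Accept the run only if these controls grow evenly.
4. After incubation, classify every portion of each test streak as normal, impaired or without growth. Let variation among controls set the threshold for impairment, and measure boundaries from the band's edge.
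5. Calculate affected length as end distance minus start distance, summing complete and partial inhibition separately. For example, a streak bare only between 12 and 30 mm would have 18 mm of complete inhibition despite having no gap.
6. Flag better growth near the band, noting whether it is continuous or made of scattered colonies that could be resistant variants.
7. Retain flagged isolates and repeat with a fresh suspension. Reversing the stroke is a useful check, because genuine inhibition keeps its position while depletion moves. An extract dilution series can help confirm an inhibitory compound.

An isolate is inactive under the tested conditions only if the whole streak resembles its control. The class should therefore reread or repeat its zeros before rejecting any.

The evidence for paradoxical zones in this assay is narrow, coming from K. pneumoniae against Streptomyces on ISP7. Their frequency elsewhere is unknown, and they establish neither mechanism nor potency.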